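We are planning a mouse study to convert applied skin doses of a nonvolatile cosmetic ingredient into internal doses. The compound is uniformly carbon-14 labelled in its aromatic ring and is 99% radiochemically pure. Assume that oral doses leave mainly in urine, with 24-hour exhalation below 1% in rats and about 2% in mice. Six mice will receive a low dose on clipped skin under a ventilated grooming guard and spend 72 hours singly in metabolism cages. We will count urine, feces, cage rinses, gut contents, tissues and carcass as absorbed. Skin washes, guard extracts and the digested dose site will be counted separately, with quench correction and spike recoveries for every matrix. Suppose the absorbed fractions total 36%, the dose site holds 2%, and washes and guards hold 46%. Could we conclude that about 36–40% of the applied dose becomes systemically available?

Your fractions add up to 84%, leaving 16% of the dose unaccounted for. Adding the dose site to the absorbed material gives 38%, so an upper limit near 40% assumes that almost none of the missing label passed through the animal.

Where else could it be? Quench correction and spike recoveries make a large counting loss unlikely, and a 1% impurity cannot fill the gap. The parent compound is nonvolatile, the guard limits ingestion, and you count both carcass and cage rinses. Short delivery or losses during washing remain possible. So does exhaled air, which you do not collect and which would carry label that may well have been absorbed.

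If the oral mouse figure carried over, exhalation would account for only about one percentage point. But that figure covers 24 hours by a different route, and it suggests that mice can turn some ring label into something volatile. Skin dosing bypasses the first pass through gut and liver, which might reduce that breakdown. It also bypasses the rapid conjugation that can send an oral aromatic compound into urine with its ring intact. A low dose arriving slowly over 72 hours, through metabolically active skin, could therefore send a larger share toward ring opening and carbon dioxide. The oral results cannot tell you which way the balance falls.

I would not predict that breath explains the entire gap, but even half of it would raise absorption from 36% to 44%. If all the missing label and the skin residue became available, the figure would be 54%. Using 36% would then understate internal dose by a third, and close agreement among six mice would not reveal the error.

So I would read these numbers as showing at least about 36% absorption of label, without accepting 40% as the ceiling. Run the study in flow-through cages with carbon dioxide and volatile-organic traps for the full 72 hours, and include an immediate dose-and-recover control to measure handling losses.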